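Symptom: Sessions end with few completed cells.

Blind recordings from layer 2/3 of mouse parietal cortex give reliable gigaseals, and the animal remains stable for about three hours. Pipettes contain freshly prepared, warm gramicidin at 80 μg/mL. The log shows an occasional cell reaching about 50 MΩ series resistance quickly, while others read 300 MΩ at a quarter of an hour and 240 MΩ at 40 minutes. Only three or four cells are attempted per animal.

Likely cause: Failed patches are being held too long. Under these conditions, productive seals perforate in roughly 10 minutes, and those left above 100 MΩ reportedly never reach working quality. Borrowing a 30–60 minute wait from slice work loses 20–50 minutes each time.

Remedy:

1. Set a 10-minute alarm when the gigaseal forms.
2. Deliver −10 mV pulses and note series resistance every 30–60 seconds. Its value in MΩ is 10 over the transient peak in nA.
3. Run the experiment as soon as the value levels out below 100 MΩ.
4. If it is higher when the alarm sounds, start over with another pipette. A sluggish decline does not earn a long reprieve.

If the problem persists: When most seals miss the mark, prepare new solution at 37 °C, vortexing for 40 seconds and sonicating for 20. The time limit has not been rigorously tested, so chart resistance over time for good and bad attempts alike. Should successes bunch up near the alarm, hold a few slower cells, and adopt a later limit only if they give usable data.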